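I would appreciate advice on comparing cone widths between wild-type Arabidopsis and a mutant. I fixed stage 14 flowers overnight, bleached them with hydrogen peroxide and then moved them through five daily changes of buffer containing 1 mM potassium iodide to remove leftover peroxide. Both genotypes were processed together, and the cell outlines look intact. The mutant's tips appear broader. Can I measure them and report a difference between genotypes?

Yes, you can. KI complicates interpretation when living buds receive it repeatedly, because superoxide can climb as peroxide falls. Not every lab sees this, so check with stains for both if you ever treat growing flowers. Yours were fixed before they met iodide, so their metabolism and growth had already stopped, and those stains would add nothing. Code the images, measure tip width at a consistent distance below the apex in the middle of the adaxial blade, average within plants and compare the genotypes as usual.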